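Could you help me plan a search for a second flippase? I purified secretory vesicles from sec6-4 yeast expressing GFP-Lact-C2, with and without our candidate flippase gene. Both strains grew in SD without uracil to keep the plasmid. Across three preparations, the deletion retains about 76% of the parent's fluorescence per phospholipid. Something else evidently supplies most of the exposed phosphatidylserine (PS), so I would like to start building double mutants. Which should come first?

Hold off on the crosses until you know how much exposed PS remains. Vesicles with no PS still give a Lact-C2 signal, which in synthetic medium can reach about two-thirds of the parent's. This background is additive, so matching growth and probe expression does not cancel it.

1. Put your probe into sec6-4 cho1Δ, which cannot make PS. Grow it beside both strains in the same medium, giving every culture 1 mM ethanolamine. Rich medium lowers the background, so use it if you can maintain the probe and the cells survive the temperature shift. Only an SD control, however, can correct SD samples.

2. Shift to 37 °C for two hours. Lyse spheroplasts, clear at 13,000g, pellet at 100,000g, and float the membranes through 15–30% Nycodenz. Include 0.1 M NaCl, which limits nonspecific binding but does not replace the control.

3. Measure fluorescence and phospholipid phosphate in every fraction. Require a clean phospholipid peak that coincides with Pma1 and is absent without the shift. Calculate fluorescence per phospholipid in the peak and neighbouring fractions.

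4. For each independent preparation, calculate relative exposed PS as (deletion − cho1Δ) / (parent − cho1Δ). If your background were 0.67, your 76% would become (0.76 − 0.67) / (1 − 0.67), or roughly a quarter of normal.

5. Report the uncertainty, which subtraction magnifies, and test the deletion against both controls. If the controls overlap, the assay is uninformative.

Use your own background value, since the two-thirds estimate is provisional. The calculation also assumes equal background across strains and a linear response above it, both unproven.

If the deletion matches cho1Δ, there is no detectable exposed PS for a second flippase to explain. If it lies clearly above, double mutants may be worthwhile. Either way, measure total vesicle PS before attributing the loss to flipping, because reduced supply could look the same.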